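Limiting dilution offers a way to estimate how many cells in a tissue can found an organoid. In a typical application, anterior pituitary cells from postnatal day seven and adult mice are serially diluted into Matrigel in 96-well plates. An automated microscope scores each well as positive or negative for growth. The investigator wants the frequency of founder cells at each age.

A founder is detected only if its medium lets it grow. The heavily supplemented adult pituitary formulation restrains neonatal founders, leaving wells empty and making the ages look alike. Adding wells merely narrows the confidence interval around a misleading estimate.

Run every dilution series twice, using at least three independent preparations per age. One series receives complete medium. The other receives supplemented serum-free DMEM/F12 whose only further additions are RSPO1, EGF, p38 inhibitor and cholera toxin, at the usual doses.

For each series, fit the fraction of negative wells to exp(−F × n), where n is cells per well and F is founder frequency. Analyze log F for an age-by-medium interaction, preserving the pairing, and base the principal age comparison on the four-factor medium. Neonatal frequency should rise steeply there, with little movement in adults. Check the adult series explicitly, since losses would widen the gap artificially.

The recipe rests on limited experience with ordinary domes. Include reference domes of 10,000 cells to check that the response persists at low density.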